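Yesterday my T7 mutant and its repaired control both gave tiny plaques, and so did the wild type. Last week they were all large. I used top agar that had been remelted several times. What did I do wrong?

The remelted top agar is the likely culprit. Each boiling drives off water, and the stiffer agar slows phage diffusion and shrinks plaques. Since the wild type shrank too, there's no reason to suspect your mutant or its repair.

Make a fresh batch at 0.6 to 0.7% agar, hold it at about 48 to 50°C, and use 3 mL per standard plate with 0.1 to 0.2 mL of fresh host culture. Plate the wild type in the old and new top agar side by side, using the same cells and batch of plates and aiming for 30 to 50 plaques. T7 plaques appear in about three to four hours at 37°C, so you'll know the same day.

If both sets are still tiny, look next at the lawn. Too many cells or an old culture brings it to stationary phase early, so grow a log-phase culture from a fresh colony and use less. After that, suspect dry bottom plates, which draw water out of the overlay, and pour new ones. Check also that incubation time and temperature matched last week's, because T7 plaques keep expanding. Should none of that help, restreak the host from the freezer.

Your phage stocks should be fine to use as they are. In future, dispense top agar into small bottles and melt each only once.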